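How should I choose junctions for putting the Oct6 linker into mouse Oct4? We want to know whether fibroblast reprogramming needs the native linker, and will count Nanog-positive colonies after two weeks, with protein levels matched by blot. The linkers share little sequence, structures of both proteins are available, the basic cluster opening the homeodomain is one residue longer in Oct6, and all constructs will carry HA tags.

**Best answer:** Poor expression is the usual fear with chimeras, but your matching covers that. I'd look at the cut beside a working element whose size differs between the parents. An alteration aimed at one part often disturbs its neighbour, and the intended target gets all the blame. Immunologists meet this when a sugar added to cover one antibody site on HIV's envelope also blocks antibodies to the next, inflating the first site's importance.

Your neighbour is the basic cluster. Exchange equal numbers of residues, and Oct6's first cluster arginine comes along as "linker". That apparently turns a partly active chimera into a dead one, making the linker look indispensable.

So align the clusters at both ends, with a gap inside Oct4's. Start the swap after the upstream domain's last structurally equivalent residue, stop just before Oct6's cluster, and resume at the first residue of Oct4's. Accept any change in length, and confirm that the assembled cluster is exactly Oct4's.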